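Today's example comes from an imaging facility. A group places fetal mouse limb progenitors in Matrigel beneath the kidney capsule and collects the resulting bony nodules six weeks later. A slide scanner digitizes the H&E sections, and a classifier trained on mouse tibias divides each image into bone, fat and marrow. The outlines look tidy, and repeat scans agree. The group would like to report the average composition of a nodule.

Export those percentages now, and you may report abundant fat in a nodule that has none. In a tibia, a round white object is usually an adipocyte. Your classifier has never encountered lingering Matrigel, which can look just the same, and rescanning only repeats the mistake.

So give it some biological evidence. Stain neighboring sections for perilipin, and run Oil Red O on tissue frozen at collection, since wax embedding strips out lipid. Put a fat pad through the same handling to prove that both stains work. Allow the label "adipocyte" where you see a perilipin ring with lipid staining to support it. What if neither stain appears? Label those objects non-adipocytic. They are probably gel, although you haven't shown that directly. Real fat does occur in ossicles, so you have to look.

Now challenge the marrow label, because the software may award it to any crowd of leukocytes. Find sinusoids, megakaryocytes and several developing blood lineages, and check fresh nodules for progenitors by flow cytometry. Then you may say "marrow-like."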